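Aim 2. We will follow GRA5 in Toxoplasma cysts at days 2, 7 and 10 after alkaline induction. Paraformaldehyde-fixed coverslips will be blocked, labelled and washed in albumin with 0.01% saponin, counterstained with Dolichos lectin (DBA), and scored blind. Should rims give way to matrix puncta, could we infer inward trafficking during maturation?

Review. The evidence would be a disappearance from an exposed site after prolonged treatment. Even mild reagents can take away more than intended: long, warm digestion to detach macrophages dims their surface CD11b, probably through cleavage. Saponin poses that risk to peripheral GRA5, and the puncta could be displaced or newly accessible protein. Trafficking would not follow.

Detergent sensitivity rises as cysts mature, so continuous saponin can itself produce the proposed trend. Please assess localization after a single 10-minute exposure to 0.01% saponin, with all subsequent buffers detergent-free. Only rim loss that persists there would support your interpretation. Since day-2 walls will then be DBA-negative, identify cysts by transmitted light and a bradyzoite marker, and retain continuous-saponin coverslips at each age for wall staining.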